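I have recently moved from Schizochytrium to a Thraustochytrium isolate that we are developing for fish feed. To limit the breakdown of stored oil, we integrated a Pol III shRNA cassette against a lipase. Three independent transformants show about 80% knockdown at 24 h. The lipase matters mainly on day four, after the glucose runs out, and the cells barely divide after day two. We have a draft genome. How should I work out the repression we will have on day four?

Most people would first check that the promoter's native transcript stays level, then keep the 80% on the grounds that resting cells hardly dilute their silencing complexes. That reasoning fails in Schizochytrium, where knockdown slips late in culture even with such promoters. The explanation may be its lack of RNA-dependent RNA polymerase (RdRP), an amplifier of silencing.

In your former host, you would provisionally subtract 20 points, since an added RdRP recovers roughly 20% at 96 h. That figure is indirect and cannot be carried into another species, so your isolate needs a time course.

1. Search the genome for an RdRP, remembering that drafts have gaps. If none is present or introduced, plan on less than 80% by day four.
2. Grow all three transformants beside the parent under production conditions, and collect RNA at 24, 60 and 96 h.
3. Calculate K(t) = 1 − R_shRNA(t)/R_parent(t), where R is normalised lipase mRNA. Base your decision on the 96 h value.
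4. If that is too weak, compare the same cassette with and without an added RdRP throughout the run.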